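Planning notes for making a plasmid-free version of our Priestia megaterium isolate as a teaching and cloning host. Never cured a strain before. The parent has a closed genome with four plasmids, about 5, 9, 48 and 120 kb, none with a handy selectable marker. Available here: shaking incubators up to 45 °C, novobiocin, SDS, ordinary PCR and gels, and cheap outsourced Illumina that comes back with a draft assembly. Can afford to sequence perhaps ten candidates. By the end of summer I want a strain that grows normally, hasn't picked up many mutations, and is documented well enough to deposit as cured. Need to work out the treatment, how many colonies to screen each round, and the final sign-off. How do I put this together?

I'll use mild heat plus sublethal novobiocin, track losses by PCR, and sequence only finalists.

- First I'll freeze the parent and design a PCR for each plasmid, plus a chromosomal control.
- I'll test growth at 37 to 45 °C and across twofold novobiocin dilutions (starting around 0.03 to 8 µg/mL), choosing a combination that slows growth without stopping it.
- Each round gets three to five daily 1:1,000 transfers, then plating and PCR on 48 colonies, or 96 if losses are rare (95% odds of catching a 3% event).
- I'll restreak, retest and freeze the healthiest colonies with the fewest plasmids, then repeat, keeping two or three independent lines and minimising passages to limit mutations.
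- If a plasmid survives two rounds, I'll try sublethal SDS, then protoplast regeneration, and check its annotation for toxin-antitoxin or essential genes. A partly cured host is my fallback.

For sign-off, I'll purify twice, repeat the PCRs on extracted DNA, and sequence the parent and five candidates, keeping four slots spare. I'll map raw reads to the closed genome, because draft assemblies can drop plasmids and PCR can miss integrated fragments. I need no meaningful coverage of plasmid-specific sequence, no large chromosomal deletions, few new variants by breseq, and triplicate growth curves matching the parent. The deposit gets those results, the reads and the passage history.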